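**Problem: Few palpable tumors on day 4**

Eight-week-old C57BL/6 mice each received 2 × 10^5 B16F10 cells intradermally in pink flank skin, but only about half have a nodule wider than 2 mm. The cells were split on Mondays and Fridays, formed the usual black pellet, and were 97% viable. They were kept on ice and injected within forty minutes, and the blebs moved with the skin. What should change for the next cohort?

**Likely cause:** The cells overgrew between splits. Although black seems a natural color for melanoma, B16F10 performs better when it pellets gray or white. Crowded cultures darken and lose tumor-forming ability while still passing a viability test. Your handling and injection depth appear sound.

**Check:** Examine the remaining dishes for packed, branching cells and darkened medium.

**Remedy:**

1. Throw out the dark culture and recover a frozen vial.
2. Split it first at 50–60% confluence, and use it after three to five passages.
3. Let density set the schedule, and never allow 80% confluence. A 10 cm dish seeded with 1.5 × 10^6 cells can reach that limit by the next day, so check daily and spread the cells over more dishes.
4. Look at every pellet, and reject a black one however good its viability.

**Confirmation:** More than nine in ten mice should have tumors over 2 mm on day 4. Smaller tumors seldom catch up, so decide in advance to exclude them before treatment allocation. How much improvement pale cells bring is not well established, so log color and take rate for each cohort.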